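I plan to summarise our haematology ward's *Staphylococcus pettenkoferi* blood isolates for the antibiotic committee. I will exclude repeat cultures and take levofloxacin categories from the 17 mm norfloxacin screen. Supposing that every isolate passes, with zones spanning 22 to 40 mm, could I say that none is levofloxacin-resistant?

Your claim would depend on a sorting rule developed on other material, and those rules treat the sizes they know as universal. Vessel-tracing programs trained on eye and chick membrane photographs can invent branches inside thick skin vessels, perhaps because such widths are unfamiliar.

Your cutoff likewise makes no allowance for a species whose ordinary zone is about 36 mm. The bottom of your range could conceal resistance and falsely reassure the committee.

Resistant *S. pettenkoferi* can give 22–25 mm, probably because it has so much diameter to lose. Retrieve the isolates below roughly 30 mm, an unvalidated but cautious limit, and measure levofloxacin minimum inhibitory concentrations. Count those above 1 mg/L as resistant, and list any that you cannot retest as "not determined".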